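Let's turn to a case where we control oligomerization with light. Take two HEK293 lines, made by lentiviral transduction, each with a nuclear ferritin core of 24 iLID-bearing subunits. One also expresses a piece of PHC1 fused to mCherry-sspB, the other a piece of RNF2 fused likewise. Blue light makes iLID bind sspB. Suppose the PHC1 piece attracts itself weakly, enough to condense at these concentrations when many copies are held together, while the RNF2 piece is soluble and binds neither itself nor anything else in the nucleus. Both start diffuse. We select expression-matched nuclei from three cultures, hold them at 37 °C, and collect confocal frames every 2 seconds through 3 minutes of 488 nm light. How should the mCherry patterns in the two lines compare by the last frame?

I start with what the light does in both lines: within seconds, it loads each ferritin core with up to 24 mCherry-sspB fusions. Those particles are only tens of nanometres across, so at ordinary expression they still give a smooth confocal signal. Visible puncta require many cores to stick together.

Could the tags provide that attraction themselves? High valency amplifies weak interactions, and fluorescent proteins that dimerise can drive clustering. But mCherry is a good monomer, and each sspB engages one iLID, giving no effective bridge between cores. Any residual stickiness would have to rival that of a self-associating domain, which I find unlikely short of extreme expression.

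I also ask whether these fragments suit a method developed around self-attracting disordered proteins. What it relies on is attraction between the displayed pieces, whether they are disordered or folded. The PHC1 piece has enough at these concentrations. Full-length RNF2 might connect cores through Polycomb partners or chromatin, but this piece binds nothing, so that route is closed. Three minutes should be ample for recruitment and local diffusion, and illumination every 2 seconds keeps iLID active because it reverts over tens of seconds.

By the last frame, I expect the PHC1 nuclei to show multiple bright mCherry condensates against a somewhat depleted nucleoplasm, with some growing or fusing. The RNF2 nuclei should remain essentially diffuse, even though their cores are loaded too.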